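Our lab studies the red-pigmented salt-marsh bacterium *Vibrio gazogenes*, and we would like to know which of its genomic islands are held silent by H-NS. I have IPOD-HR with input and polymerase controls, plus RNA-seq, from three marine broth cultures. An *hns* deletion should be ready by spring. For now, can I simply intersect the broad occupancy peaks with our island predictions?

Peaks alone could miss your best candidates. H-NS-associated, AT-rich islands in *V. cholerae* commonly appear as broad depressions, because their DNA is poorly recovered at the interphase. Broad peaks there have higher GC content and favor metabolic functions.

Build two catalogs. Smooth your robust z-scores with 256 and 512 bp windows. Select spans of 1,024 bp or longer where the 512 bp median beats the 256 bp 90th percentile, widening them until they fail or reach zero. Then reverse every score's sign and redo this, including the percentile.

Next, open the uncorrected IPOD-versus-input track. A depression must be present there too, or it may merely reflect polymerase subtraction. Keep calls that recur across cultures, have solid unique input coverage and show little RNA.

Compare each catalog with randomly placed intervals of the same lengths for AT content and island overlap, before discarding anything on composition.

The H-NS link relies largely on cross-strain ChIP overlap, so your mutant matters. Within each wild-type boundary, look for more polymerase and transcripts, and expect negative scores to climb if H-NS caused them.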